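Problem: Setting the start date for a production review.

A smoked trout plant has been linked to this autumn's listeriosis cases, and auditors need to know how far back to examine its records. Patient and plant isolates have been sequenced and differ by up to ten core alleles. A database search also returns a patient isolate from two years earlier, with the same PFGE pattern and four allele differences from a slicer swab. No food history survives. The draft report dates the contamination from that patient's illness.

Diagnosis: Four alleles is less than the spread within the outbreak, yet that distance is all that supports two extra years. A relative from another producer could be equally close. Establish the old isolate's ancestry before using its date.

Remedy:

1. Assemble many plant isolates, the linked cases, unrelated PFGE matches and an outgroup.
2. Use combined or assembly-based allele calls, ignoring missing loci pairwise. Avoid assembly-free core calls alone.
3. Root a neighbor-joining tree on the outgroup. UPGMA presumes equal rates and can pull a nearby outsider in ahead of divergent members.
4. See whether the old isolate lies within the clade of plant isolates and linked cases.
5. Confirm with whole-genome MLST or a whole-genome SNP tree, and list any variants separating it from every member.

Interpretation: If it falls outside, it does not justify the earlier date. If inside, seek traceback support for extending the review. Neighbor joining has had limited testing on such close calls, so verify that it excludes your known unrelated isolates.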